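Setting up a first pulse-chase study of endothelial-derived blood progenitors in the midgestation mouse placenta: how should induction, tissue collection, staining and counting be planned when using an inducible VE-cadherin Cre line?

Cross Cdh5-CreERT2 males to homozygous Ai14 females, so maternal cells stay unlabelled, and give one pulse of 4-OHT, whose window is tighter than tamoxifen's. I'd start at E9.5 with 1 mg intraperitoneally plus 0.5 mg progesterone, counting noon on plug day as E0.5. Most labelling occurs within a day. Pulses around E7.5 to E8.5 favour yolk sac progenitors, while E9.5 to E10.5 favours the stem cell wave.

Collect one group after 24 hours to establish initial labelling, then others at E11.5 and E12.5, when the placental stem cell pool expands. Aim for at least three litters per time, plus a vehicle-only litter for leak. Take yolk sac, aortic region and fetal liver for comparison, and embryonic tissue for genotyping.

Halve each placenta through the cord insertion. Fix one half in 4% paraformaldehyde for two to four hours at 4°C, sink it in 30% sucrose and cut 12 to 20 µm cryosections. Native tdTomato survives this, so stain for CD31 or CD34 with both c-Kit and Runx1. Count c-Kit-positive cells only if they have nuclear Runx1 and lie inside a marker-positive fetal vessel. This is because the driver can also label trophoblast around maternal blood spaces, namely syncytiotrophoblast layer I and the strongly c-Kit-positive sinusoidal giant cells. The pattern can vary with pulse timing, so check yours with MCT1.

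Remove decidua from the other half and digest in 0.1% collagenase with DNase for 30 to 45 minutes at 37°C. Stain for viability, Ter119, CD31, CD34, c-Kit, CD41 and CD45. Gate progenitors as c-Kit-high, CD34-positive cells expressing CD41 or CD45, and endothelium as CD31-positive cells lacking both. Cre-negative littermates set the tdTomato gate. Use whole placentas if counts are low.

Add counting beads, and report labelled progenitors per placenta and their percentage labelling relative to endothelium. Count evenly spaced sections blind, treating the litter as the replicate. Confirm function with methylcellulose colonies, or transplantation if you want to claim stem cells.

Labelling won't prove placental origin, because the pulse also labels aortic endothelium, progenitors circulate and newly formed ones still express VE-cadherin. Most probably arrive from elsewhere, so expect cells in labyrinth vessel lumens rather than budding clusters. To test origin, use Hoxa13-Cre, which marks placental and some umbilical endothelium but spares aorta and yolk sac. Precirculation allantois explants or circulation-deficient Ncx1 mutants are less direct options.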